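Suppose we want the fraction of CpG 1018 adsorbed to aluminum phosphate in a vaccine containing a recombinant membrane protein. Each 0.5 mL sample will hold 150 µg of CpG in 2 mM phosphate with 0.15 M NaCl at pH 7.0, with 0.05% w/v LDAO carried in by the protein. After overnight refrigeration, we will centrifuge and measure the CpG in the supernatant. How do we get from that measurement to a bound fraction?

Most people would first divide the sample's supernatant CpG, S, by that of a matching aluminum-free control, C, and report 1 − S/C. A mass balance shows what this assumes.

Let T be the CpG added, B the amount adsorbed, and L the amount leaving solution by other routes. Then S = T − B − L. The control has its own loss, K, so C = T − K. Substitution gives:

1 − S/C = (B + L − K)/(T − K).

When both losses are zero, this is the desired B/T. However, 0.05% LDAO removes CpG 1018 from this buffer without aluminum. At pH 7.0 the cause is probably precipitation, although none can be seen. Equal losses cancel in the numerator and go unnoticed, while unequal losses move apparent binding up or down. Missing CpG thus cannot simply be equated with B.

Exposing K requires a reference without detergent. Laboratories get differing results for this effect, so measure it in your own buffer.

1. Sum the LDAO contributed by every stock to find its final concentration.
2. Prepare replicate aluminum-free tubes of CpG alone, with that concentration and with no LDAO.
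3. Give both sets the assay's incubation and centrifugation.
4. Read the supernatants at 260 nm against matched blanks.
5. Calculate recovery as mean absorbance with LDAO divided by mean absorbance without it. A value below one by more than replicate scatter shows that the assay is affected.

Knowing the control's loss does not supply L, so the next step is to shrink the losses. Reduce LDAO as far as the protein allows. Some loss may persist with antigen even at 0.001–0.004%, so confirm recovery with the protein present and aluminum absent. Once that recovery is complete, run the binding assay under those conditions and report 1 − S/C.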